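It is easy to read a low yield from rinsed 293T cultures as meaning that each cell makes less. But these cells grip their vessel weakly, and rinsing probably loosens the layer, so part of the decline may reflect lost cells.

Surface chemists can be similarly misled when measuring how ionic liquids wet a thin carbon film. Enough liquid can lift or shift the film, leaving droplets on the material underneath. In each case, the surface measured may no longer be the one prepared.

**Exercise**

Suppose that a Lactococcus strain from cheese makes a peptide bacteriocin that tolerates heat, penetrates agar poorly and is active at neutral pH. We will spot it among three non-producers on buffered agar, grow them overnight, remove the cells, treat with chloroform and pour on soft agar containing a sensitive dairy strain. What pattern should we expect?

**Solution**

A superficial deposit is about to meet a liquid that may rearrange it. The peptide corresponds to the cells or carbon, and the soft agar to the rinse or ionic liquid. Because relocated peptide can still act, inhibition could extend beyond a tight disc and implicate a non-producer.

Some Bacteroides peptides give footprint clearing plus streaks and distant patches, apparently carried by the overlay. For Lactococcus this is only a suspicion, but include it in your prediction, and neither dismiss stray clearing nor attribute it to the nearest spot. To check, plate each strain alone, mark its footprint, and vary the pouring direction between replicates. Transported peptide should give streaks that follow the flow and are absent from producer-free plates.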